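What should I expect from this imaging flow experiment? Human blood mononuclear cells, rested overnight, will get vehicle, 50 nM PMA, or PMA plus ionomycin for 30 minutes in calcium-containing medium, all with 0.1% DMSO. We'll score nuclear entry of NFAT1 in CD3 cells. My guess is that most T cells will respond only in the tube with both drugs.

Solvent effects would be the standard objection, but your DMSO is matched throughout. What gives me pause is that you're predicting a rapid signaling event from the requirements for full activation. That fails whenever the event has a route that bypasses one of the inputs. NF-κB is such a case: PMA alone activates it in essentially all T and B cells under these conditions, probably through protein kinase C, though monocytes show no robust shift.

PMA offers no equivalent bypass for NFAT1. To enter the nucleus, this protein must be dephosphorylated by calcineurin, which needs the rise in calcium that ionomycin supplies and PMA does not. Your guess therefore stands. Expect mainly cytoplasmic NFAT1 with vehicle or PMA, and nuclear NFAT1 in most T cells with the combination. Use the three tubes you've described and score nuclear localization against vehicle as usual.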